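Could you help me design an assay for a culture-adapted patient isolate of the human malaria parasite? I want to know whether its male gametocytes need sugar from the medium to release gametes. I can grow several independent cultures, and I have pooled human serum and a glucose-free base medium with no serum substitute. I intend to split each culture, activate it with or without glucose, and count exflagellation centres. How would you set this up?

The natural first move is to leave out serum so that it contributes no sugar. With P. falciparum NF54 in Albumax-free RPMI, however, that makes counts swing between experiments even in the glucose-rich control. The standard 10% fails differently, supplying an estimated 500 µM glucose when about 300 µM already gives a maximal response. At 0.1%, serum contributes only around 5 µM, and NF54 exflagellates fully with added glucose and not at all without. I would start your isolate there.

1. Add 10 µL human serum per 10 mL of your base medium. Divide it, and supplement one portion with 2 g/L glucose (11.1 mM).
2. Make a reference medium with the same added glucose and 10% serum, to show what each culture can achieve.
3. Split a mature culture equally three ways. Wash each portion three times in its own warm medium, so the cells never pass through a serum-free wash.
4. Activate in the matching medium at room temperature with 100 µM xanthurenic acid.
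5. Count exflagellation centres at 20 minutes. Leave merely rounded cells out of the score, since males lacking glucose round up and then arrest.

Two results would change my mind about 0.1% for your isolate and serum pool. If the glucose arm fell short of the reference, I would suspect that it needs more serum. If centres appeared without added glucose, I would question whether that arm was deprived enough for this parasite. In either event, titrate serum from 10% to zero, with and without glucose, in at least three independent cultures, looking for a level that passes both checks.

If the glucose arm equals the reference and the other arm has no centres, keep 0.1% and conclude that your isolate needs external glucose under these conditions.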